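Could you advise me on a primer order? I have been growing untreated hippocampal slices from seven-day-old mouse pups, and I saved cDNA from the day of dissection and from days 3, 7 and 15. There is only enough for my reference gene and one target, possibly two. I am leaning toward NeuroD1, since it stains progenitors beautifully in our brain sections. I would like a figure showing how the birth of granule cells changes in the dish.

Order DCX first and Hes5 second. NeuroD1 identifies progenitors in the brain, but its whole-slice mRNA can barely move for a fortnight while new granule cells dwindle by roughly 90%. Your untreated cultures should lose about half their DCX and Hes5 by day 3, eventually retaining 20–30%.

Plot 100 × 2^−(ΔCt − mean dissection-day ΔCt), where ΔCt is target Ct minus reference Ct. That curve will understate the neuronal loss. The evidence is limited, so confirm it with BrdU/Prox1 counts in slices labeled early and late.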